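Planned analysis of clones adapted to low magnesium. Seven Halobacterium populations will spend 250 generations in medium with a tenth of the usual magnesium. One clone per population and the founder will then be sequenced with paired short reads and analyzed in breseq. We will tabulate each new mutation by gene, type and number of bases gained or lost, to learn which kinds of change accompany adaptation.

Many insertion sequences (IS) duplicate a few target bases as they insert. In Halobacterium, breseq can report that duplication alone, so an entry such as "(8 bp)1→2" omits a kilobase or more of new DNA. Replication slippage produces true short duplications with the same notation. We therefore cannot copy types and sizes directly from the output.

After removing mutations shared with the founder, we will classify every 1→2 duplication of about 8–11 bp as a probable IS insertion, even when no element is named.

For each flagged locus, we will amplify across the site with primers in unique flanking DNA and size the product on a 1% agarose gel against the reference prediction. An IS adds roughly a kilobase or more, whereas a tandem duplication leaves the band almost unchanged. We will purify and Sanger-sequence each product to identify any element and its flanking repeat, marking inserts too long to read through as partly resolved.

The final table will take type and size from these products. Flagged loci awaiting PCR will be entered as probable insertions and kept out of the small-indel count.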